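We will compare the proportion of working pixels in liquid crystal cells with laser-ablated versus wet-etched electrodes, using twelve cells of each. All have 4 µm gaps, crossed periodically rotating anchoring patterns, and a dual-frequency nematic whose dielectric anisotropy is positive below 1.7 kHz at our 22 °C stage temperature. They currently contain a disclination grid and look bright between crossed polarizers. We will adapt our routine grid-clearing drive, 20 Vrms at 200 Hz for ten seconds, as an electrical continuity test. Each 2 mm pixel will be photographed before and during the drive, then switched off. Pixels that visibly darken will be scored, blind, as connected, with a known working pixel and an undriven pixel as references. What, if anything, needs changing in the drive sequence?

Let's start with whether a connected pixel has to go dark. At 200 Hz we're well below the 1.7 kHz crossover, so the director should stand up along the field. The crossover does move with temperature, but it would have to fall more than eightfold, and ten seconds of low-frequency drive on a 22 °C stage gives it no reason to.

Could the patterned anchoring keep things bright? With a threshold of a volt or two, 20 V across 4 µm leaves distorted layers only a tenth of a micron or so thick at each surface. That means tens of nanometers of retardation, so I'd expect obvious darkening whatever the local anchoring direction. Any surviving disclinations would occupy very little of a 2 mm pixel, and the reorientation should take milliseconds.

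Now, what happens when we switch off? The grid might not return, because the cell could settle into a different, long-lived configuration, and restoring it might take a high-frequency step. But you're scoring the change from before to during the drive, and the cells all start bright. What they relax into afterward never enters the count, so a reset would buy nothing.

Could a broken connection darken anyway, through capacitive coupling? Taking a relative permittivity around ten, the pixel is roughly 100 pF. A break in a thin track should couple a picofarad or less, leaving a few tenths of a volt on the pixel, which is below threshold. Going the other way, the pixel's impedance is around 8 MΩ at this frequency, so even tens of kilohms of lead resistance won't make a good one look dead. A resistive but continuous track will pass, which is fair when you're counting working pixels and not comparing resistances.

That leaves a failed supply or a lighting change masquerading as a result, and your working and undriven references cover those. So I'd change nothing. Run 20 Vrms at 200 Hz for ten seconds, photograph and switch off as planned.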